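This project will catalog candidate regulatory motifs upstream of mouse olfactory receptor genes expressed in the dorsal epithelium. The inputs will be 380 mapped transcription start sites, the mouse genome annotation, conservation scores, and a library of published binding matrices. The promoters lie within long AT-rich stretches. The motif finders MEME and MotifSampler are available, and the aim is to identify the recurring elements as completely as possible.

We will search under both a local and a genome-wide background, the background being the model of DNA expected by chance. In these promoters, MEME misses the real homeodomain motif with a local background, although its sites are conserved and up to about twofold enriched. A genome-wide promoter background brings out homeodomain-like motifs.

1. We will extract 200 bases upstream of each start site, remove near-duplicates, and reserve a portion for confirmation, because reusing discovery sequences exaggerates significance.
2. We will build one second-order Markov background from a few kilobases around the start sites and another from 1-kb promoters throughout the genome.
3. Searches will otherwise be identical, and all results will be retained. MEME keeps the dominant GC-rich motif under either background, but MotifSampler loses it while gaining the homeodomain motif when given an intergenic background.
4. We will mask the dominant motif and TATA boxes and repeat the searches. With the local background, this recovers the homeodomain motif in MotifSampler but not in MEME.
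5. If the searches agree and contain the known motifs, we will keep the local background. Known motifs absent from every search will be scanned for with their matrices. Counts will be compared with the adjacent 200 bases and 10,000 dinucleotide-preserving shuffles, and site conservation with other promoter bases, correcting for the number of matrices. We will also plot positions, since TATA boxes cluster sharply here while failing the adjacent-window and conservation tests.
6. For any extra AT-rich motif from the genome-wide background, we will repeat that search on a few dinucleotide shuffles. An equally good score there will mean that the search provides no support.
7. Survivors will undergo the three tests in step 5 on the reserved promoters. These are a first choice for confirmation, though their ability to weed out discovery artifacts remains uncertain.

An extra motif will enter the catalog only if it beats the shuffled searches and is confirmed by conservation or by enrichment in the reserved promoters over their own shuffles.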